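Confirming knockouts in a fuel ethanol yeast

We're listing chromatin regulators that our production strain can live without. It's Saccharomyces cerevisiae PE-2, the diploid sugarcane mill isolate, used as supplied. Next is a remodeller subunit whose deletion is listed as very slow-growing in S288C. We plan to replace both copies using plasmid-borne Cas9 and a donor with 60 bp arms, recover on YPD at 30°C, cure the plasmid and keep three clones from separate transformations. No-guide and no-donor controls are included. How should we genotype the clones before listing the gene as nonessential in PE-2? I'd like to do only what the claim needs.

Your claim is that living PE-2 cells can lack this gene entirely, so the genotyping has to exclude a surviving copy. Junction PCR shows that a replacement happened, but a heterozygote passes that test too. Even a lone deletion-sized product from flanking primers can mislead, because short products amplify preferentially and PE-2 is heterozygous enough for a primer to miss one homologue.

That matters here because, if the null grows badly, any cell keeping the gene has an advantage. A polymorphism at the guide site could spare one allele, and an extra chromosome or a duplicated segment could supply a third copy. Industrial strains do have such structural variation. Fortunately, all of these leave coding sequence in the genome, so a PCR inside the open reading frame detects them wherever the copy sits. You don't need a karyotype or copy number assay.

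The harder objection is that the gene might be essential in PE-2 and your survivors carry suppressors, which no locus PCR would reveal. Separate transformations guard against rare rescue, but does rescue have to be rare here? PE-2 already carries two versions of many genes, and recombination, especially after a Cas9 cut, can make long stretches homozygous. A deletion that is very sick in S288C might be tolerated only with certain alleles homozygous. Selection could then deliver that change in all three clones, and each would pass PCR while differing from your production strain. I can't say how likely this is, but their agreement doesn't exclude it.

I would screen with flanking and internal PCR, then sequence the three nulls, their immediate parent and an unrelated edit made the same way. Plot allele fractions at the parent's heterozygous sites along each chromosome, looking for runs that move from 0.5 to 0 or 1. If the nulls stay heterozygous and show nothing else suspect, list the gene as nonessential on YPD at 30°C. If all have long homozygous tracts, claim viability only in that altered background.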